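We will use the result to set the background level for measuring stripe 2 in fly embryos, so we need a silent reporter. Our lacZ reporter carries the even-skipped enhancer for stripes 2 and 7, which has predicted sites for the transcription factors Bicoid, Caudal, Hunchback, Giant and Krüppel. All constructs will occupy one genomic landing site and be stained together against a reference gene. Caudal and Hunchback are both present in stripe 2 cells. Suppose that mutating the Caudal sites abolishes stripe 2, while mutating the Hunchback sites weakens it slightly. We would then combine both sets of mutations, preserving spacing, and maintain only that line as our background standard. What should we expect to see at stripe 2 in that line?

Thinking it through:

If losing the Caudal sites already abolishes stripe 2, could removing more sites do anything except keep it off? That depends on both proteins being simple activators. Bicoid activates this stripe, while Giant and Krüppel set its borders. Hunchback, however, can activate or repress depending on context, and it represses the enhancer for stripes 3 and 7. I cannot assume its sign here.

What would explain both single mutants? Caudal and Hunchback might each add activation, with Caudal contributing more, and then the double mutant stays silent. But Caudal is scarce this far forward, where Bicoid represses its translation, so it is an odd candidate for the main driver. Alternatively, Caudal might stop the abundant bound Hunchback from repressing. Removing Caudal sites would then unleash Hunchback and extinguish the stripe. Removing Hunchback sites would change little, because that repression was already neutralised. With both gone, there would be no repressor for Caudal to counter, and Bicoid could drive expression again. The single mutants fit either account, but the second better suits where these proteins are and what Hunchback can do.

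Could something more mundane mislead me? A shared landing site removes differences in chromosomal position, and preserved spacing keeps the remaining sites in register. Staining together against a reference gene controls for detection differences. Edits might damage overlapping Bicoid sites, but that would be accidental silencing, and I would not build a standard on it.

How much would a returning stripe matter? Subtracting it as background would remove real signal precisely where the measurements are made, making weak enhancers look dead.

I expect stripe 2 to reappear in the double mutant, perhaps near the level of the Hunchback-site mutant. I think this more likely than silence, though far from certain. I would use an enhancerless lacZ reporter at the same landing site as the background standard, and keep the Caudal-site line until it has been stained alongside the double mutant.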